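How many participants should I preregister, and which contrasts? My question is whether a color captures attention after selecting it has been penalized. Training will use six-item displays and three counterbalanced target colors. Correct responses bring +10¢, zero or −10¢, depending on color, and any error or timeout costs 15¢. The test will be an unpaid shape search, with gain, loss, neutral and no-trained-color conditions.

Before counting people, look at the blanket charge for failure, which exceeds the cost of any success. Where failing is always worse, every successful act has a relative payoff, including the one that you meant to discourage. Your correct responses beat misses by 25¢ for gain, 15¢ for neutral and 5¢ for loss. All three colors are thus worth attending to, and capture probably follows such advantages. A larger sample would only sharpen a comparison among three positive incentives, which you would then misdescribe as reward, baseline and penalty.

Preregister zero for all errors and timeouts. Correct loss responses should draw −10¢ or +10¢ at odds of 80 to 20, gain responses the converse, and neutral responses nothing. Removing the fine doesn't make people abandon the loss color, so long as your task behaves like others that leave the rule unexplained. Expect only a modest dip in accuracy, and offset it by having the program always pick the color with the fewest correct responses.

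The gain effect is only around 15 to 20 ms, and 45 people is marginal, so recruit comfortably more. Confirm gain against trained neutral, compare gain with loss directly, and assess loss against neutral with a Bayes factor. Also register a debriefing question on why money changed hands, coding any mention of color as aware. Include awareness by distractor condition in the analysis, since purposely withheld responses predict loss capture particularly in that subgroup.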